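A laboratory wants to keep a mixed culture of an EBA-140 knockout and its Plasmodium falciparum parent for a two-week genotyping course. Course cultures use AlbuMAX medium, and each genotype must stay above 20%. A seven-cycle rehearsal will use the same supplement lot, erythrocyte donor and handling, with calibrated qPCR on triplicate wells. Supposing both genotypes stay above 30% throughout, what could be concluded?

One lucky well would prove little, but agreement across triplicates answers that objection.

The rehearsal samples just one environment, and competitors that are nearly equal in one can be far apart in another. Indeed, losing this invasion ligand can be much more costly in human serum than in AlbuMAX, for reasons not understood. An error arises, though, only when a result is carried beyond the conditions that produced it. Here the course uses the very medium being tested, and even rapid loss in serum would have no bearing on the decision.

The laboratory can conclude that the mixture should last the fortnight, and set up the course cultures exactly as rehearsed.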